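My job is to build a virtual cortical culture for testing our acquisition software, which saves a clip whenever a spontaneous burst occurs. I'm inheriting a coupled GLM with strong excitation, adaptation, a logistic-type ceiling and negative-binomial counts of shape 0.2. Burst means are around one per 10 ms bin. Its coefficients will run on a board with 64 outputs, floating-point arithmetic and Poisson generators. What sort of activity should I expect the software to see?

The board will compute the same mean from a given history, but scatter its counts differently, and those counts become the next history. Any loop that sustains itself at a plateau is lopsided about scatter. High excursions are wasted against the limit, while low ones can cut off the supply that keeps it there. With less scatter, the plateau may survive longer.

Where does my scatter change? The fitted variance is λ + λ²/0.2 for mean λ, so it is close to Poisson between bursts and six times larger within them. At a mean of one, the board would cut empty bins from 70% to 37%. The silent stretches that probably topple a burst would become uncommon, and I can't count on adaptation to make up for them. We might then enlarge the clip buffers to suit events that the culture never produces.

I expect frequent, overlong bursts, then, because the negative-binomial noise seems to matter more for ending them than for launching them. How much longer they will be isn't established. Refitting under Poisson to suit the board is unlikely to help, since that is the route to very sparse bursting.

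I'll put a gamma stage ahead of each generator, drawing g with shape 0.2 and scale 5 afresh for each output and bin, and passing on gλ. If the board can't manage that, I'll simulate both samplers on a workstation and report the measured differences in duration and interval alongside the software test.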